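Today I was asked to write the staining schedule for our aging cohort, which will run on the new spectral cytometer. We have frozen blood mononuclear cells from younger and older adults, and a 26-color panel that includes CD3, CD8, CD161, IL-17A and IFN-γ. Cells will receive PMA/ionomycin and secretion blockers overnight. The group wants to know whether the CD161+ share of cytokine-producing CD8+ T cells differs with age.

I must put anti-CD161 in the intracellular cocktail, with the cytokine antibodies. My habit would be to group it with the surface markers, but PMA/ionomycin removes much of it from the membrane, apparently by internalization. Spectral unmixing cannot restore signal from an antibody that never reached its target, so I would undercount CD161+ producers in both age groups.

I'll do viability and surface staining, fix and permeabilize with Foxp3 buffers, and block Fc receptors. Then clone DX12 goes in with anti-IL-17A and anti-IFN-γ for 30 minutes at 4°C, followed by two washes, all in permeabilization buffer. A permeabilized fluorescence-minus-one tube will set the gate. For each cytokine, I'll divide CD161+ CD8+ producers by all CD8+ producers and label the result as combined surface and intracellular CD161.

There isn't much evidence on how complete the recovery is. I'll therefore try both staining orders in a few donors and divide the stimulated CD161+ frequency by the unstimulated one. The later stain should bring that ratio nearer one, and the orders should roughly agree in unstimulated cells.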